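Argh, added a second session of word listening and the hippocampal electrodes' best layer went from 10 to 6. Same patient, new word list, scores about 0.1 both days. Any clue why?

Most likely the layer curve is nearly flat and noise moved the peak. Neighbouring layers are highly correlated, so at scores around 0.1, a tiny wobble can shift the winner from 10 to 6.

Overlay the two sessions' full curves, then bootstrap over words, about 1,000 times, using the same resample for every layer. Look at the layer 10 minus layer 6 difference in each session, and whether that difference changes between sessions. If the intervals span zero, you have no evidence of a shift. Splitting session one in half is an even quicker check, as a peak that jumps within a day needs no further explanation.

If the shift holds up, suspect the word list next. Differences in frequency, concreteness or duration can favour different layers, so rerun on matched subsets, and confirm that embeddings were extracted with the same context and token pooling. After that, consider the recording. Use identical contacts, referencing and response windows, and drop trials with interictal spikes, which can vary a lot between days.

Assuming it's a tie, pool the sessions and report the range of layers that perform comparably. Also try training on one day and testing on the other, against a shuffled-word null. Predicting a new list on a new day would be a stronger result than any best layer.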